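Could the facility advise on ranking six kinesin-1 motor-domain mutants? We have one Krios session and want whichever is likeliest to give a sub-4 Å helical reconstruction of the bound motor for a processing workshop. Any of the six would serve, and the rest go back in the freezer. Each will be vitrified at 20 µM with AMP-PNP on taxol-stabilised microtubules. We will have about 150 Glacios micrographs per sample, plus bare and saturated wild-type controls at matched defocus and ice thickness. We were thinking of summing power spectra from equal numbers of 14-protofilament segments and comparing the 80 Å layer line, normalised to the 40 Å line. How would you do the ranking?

The 80 Å layer line measures how much density repeats once per tubulin dimer. Alpha and beta tubulin look nearly identical at this resolution, so a bare microtubule gives little signal there, while one motor per dimer gives a lot. You want that signal to predict a good reconstruction, which requires that it reflect regularly bound motor, and that regular binding be what chiefly separates your samples.

The first step is well supported. Using equal numbers of 14-protofilament segments removes differences in lattice type and data quantity. Matched defocus and ice limit imaging differences between the two lines, and the bare and saturated controls anchor the scale. Kinesin also contributes at 40 Å, so the ratio is not a linear measure of occupancy, but you only need to see which mutants approach the saturated control. The seam affects the layer line too, but it is common to these lattices and should not reorder them.

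A weak ratio could mean either sparse binding or motors that are bound but mobile. That would matter if you were characterising the mutations. Here both make a poorer workshop sample, so separating them would not change your choice. Unbound protein at 20 µM adds background, but has no 80 Å periodicity with which to imitate decoration.

The second step is less certain, because order at 80 Å does not guarantee order at 4 Å. Still, kinesin-1 with AMP-PNP is a tightly bound state well suited to reconstruction, and poor decoration is a major obstacle that a screen this size can actually detect. Six trial reconstructions from 150 micrographs each would take much longer and could mostly reflect particle numbers and alignment quality. Since any mutant will serve, swapping two good candidates costs you little, and no conclusion rests on those returned to the freezer.

I would rank them just as you propose and send the highest to the Krios. If the leaders are indistinguishable, take whichever gave the most usable 14-protofilament segments per micrograph, a number you will already have from sorting them.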